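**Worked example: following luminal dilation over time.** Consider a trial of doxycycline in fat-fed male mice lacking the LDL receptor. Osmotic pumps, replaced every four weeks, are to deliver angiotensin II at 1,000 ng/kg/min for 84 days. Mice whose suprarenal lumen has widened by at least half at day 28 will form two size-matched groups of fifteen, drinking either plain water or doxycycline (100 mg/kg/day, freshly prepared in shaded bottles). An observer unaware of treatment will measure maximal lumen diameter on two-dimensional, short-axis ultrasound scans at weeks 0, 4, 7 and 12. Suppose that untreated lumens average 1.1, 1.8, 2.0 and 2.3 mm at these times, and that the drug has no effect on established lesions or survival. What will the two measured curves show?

I have two groups matched at week 4, before treatment, and a drug stipulated to do nothing afterwards, so I need to ask whether the measurement could separate them anyway.

Lumen diameter misses wall thickening, thrombus and lesion length, and can understate overall aneurysm size. To mislead this comparison, though, those features would have to differ between groups, and a drug with no effect on the lesions gives them no reason to. The stated values are also lumen diameters, which is exactly what the scans measure.

I also wonder about rupture removing the largest aneurysms and flattening the later means. With survival unaffected, that should act equally on both groups, and a chance imbalance of one or two deaths would usually shift the means only slightly.

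I therefore expect two rising, essentially overlapping curves, at about 1.1 mm at week 0, 1.8 mm at week 4, 2.0 mm at week 7 and 2.3 mm at week 12. Chance gaps of roughly 0.1–0.2 mm may appear at the later scans. Both will show rapid initial dilation followed by about 0.5 mm of slower growth, correctly indicating that doxycycline has not altered luminal expansion.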